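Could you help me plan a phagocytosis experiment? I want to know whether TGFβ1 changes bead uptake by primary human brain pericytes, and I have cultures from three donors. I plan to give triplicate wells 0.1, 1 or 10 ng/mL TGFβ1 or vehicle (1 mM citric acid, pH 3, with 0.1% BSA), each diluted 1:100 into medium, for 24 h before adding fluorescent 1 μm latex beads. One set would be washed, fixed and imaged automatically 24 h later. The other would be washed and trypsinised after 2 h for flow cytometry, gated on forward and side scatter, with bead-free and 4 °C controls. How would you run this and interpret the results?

The additions come first. After dilution, the vehicle contributes 10 μM citrate and 0.001% BSA, far too little to acidify buffered medium, deplete calcium or compete with serum in coating beads. TGFβ1 could conceivably lower uptake by injuring cells, but this would require a substantial fraction to be sick or dying. At 0.1 to 10 ng/mL for one or two days, pericytes are much more likely to slow their division and change shape. Nuclear counts and a viability dye should confirm this.

Latex also sticks to cell surfaces, and fixation retains whatever washing leaves, so imaging somewhat overstates uptake. Trypsin helps by stripping many external beads, and because it comes after uptake, receptor cleavage cannot affect the result. The 4 °C control estimates the remaining binding, which would matter only if it approached the 37 °C signal.

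Finally, ingested beads raise side scatter, and TGFβ1 may alter cell size. A tight gate drawn on bead-free cells could therefore lose the most heavily loaded ones. A generous gate, checked by back-gating the fluorescent cells, avoids this while still excluding the much smaller free beads.

The plan is sound as it stands. Use subconfluent cultures, equal vehicle in every well and one well-dispersed bead dose that leaves the controls short of saturation. Prechill the cold controls, wash identically, and keep harvested cells on ice. Set thresholds with bead-free cells, then report the percentage positive and bead load per cell relative to each donor's vehicle. A dose-related shift across donors, well above cold binding and with viability preserved, means that TGFβ1 changes bead uptake. Flow cytometry reports early uptake and imaging reports accumulation, so an effect at 2 hours that fades by 24 suggests a changed rate with a similar eventual load.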